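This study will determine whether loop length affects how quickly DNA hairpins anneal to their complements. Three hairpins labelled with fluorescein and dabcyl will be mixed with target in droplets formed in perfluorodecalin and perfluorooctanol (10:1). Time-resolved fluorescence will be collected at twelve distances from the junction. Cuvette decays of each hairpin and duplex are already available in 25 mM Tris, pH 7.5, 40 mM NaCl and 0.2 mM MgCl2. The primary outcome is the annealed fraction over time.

The existing references were recorded at 40 mM NaCl, low enough for droplets in this carrier to distort a hairpin's decay without any warning from cuvette data. Using them could turn an interface effect into an apparent loop effect. All aqueous inlets will therefore contain 150 mM NaCl, with other components unchanged, and references will be reacquired.

Because this concentration has support from only one hairpin system, each construct and its duplex will be validated separately. Droplet and cuvette values should agree within approximately 0.03 for amplitude fractions, 20% for hairpin lifetimes and 3% for duplex lifetime. Equilibrated controls must be independent of channel position. Failure will prompt an upward salt titration in both formats, followed if needed by a better-passivating surfactant and renewed validation. All constructs will share the final buffer.

The annealed fraction α will be estimated from F = (1−α)F_start + αF_product, convolved with the instrument response, using fixed references normalised to unit total amplitude. This assumes rapid exchange among starting conformers. Reaction times will equal distance divided by measured droplet velocity.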